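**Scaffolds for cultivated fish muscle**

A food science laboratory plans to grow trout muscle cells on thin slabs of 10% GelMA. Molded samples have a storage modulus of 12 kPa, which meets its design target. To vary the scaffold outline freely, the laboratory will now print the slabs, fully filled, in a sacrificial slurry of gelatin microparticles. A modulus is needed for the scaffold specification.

GelMA printed in such a slurry can be over an order of magnitude softer than its molded counterpart, even at full infill. Trapped particles probably melt out and leave pores, and ordinary dilution and porosity corrections miss most of the loss. For planning, use:

G′(printed) ≈ G′(cast) ÷ (15 to 20)

These scaffolds should therefore be provisionally specified at 0.6 to 0.8 kPa, or less. The factor is rough and not established across formulations, so replace it by measuring released prints and castings of one ink under identical conditions.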